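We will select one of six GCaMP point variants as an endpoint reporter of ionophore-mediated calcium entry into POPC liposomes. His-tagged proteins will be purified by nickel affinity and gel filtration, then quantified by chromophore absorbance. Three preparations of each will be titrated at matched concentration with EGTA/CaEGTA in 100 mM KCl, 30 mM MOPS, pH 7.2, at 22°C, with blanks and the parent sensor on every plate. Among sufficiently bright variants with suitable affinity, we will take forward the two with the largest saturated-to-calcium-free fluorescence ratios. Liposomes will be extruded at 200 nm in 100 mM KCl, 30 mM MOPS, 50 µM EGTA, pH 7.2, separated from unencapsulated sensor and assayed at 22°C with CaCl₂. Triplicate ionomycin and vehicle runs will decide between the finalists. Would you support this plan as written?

A 200 nm liposome holds roughly four attolitres, so I first need to think in molecules. One molecule inside corresponds to about 0.4 µM, meaning that 50 µM EGTA supplies roughly 120 chelators, while a few micromolar sensor gives around ten proteins. Less than one free calcium ion per vesicle could represent a concentration near the sensor's affinity. That sounds troubling, but the measurement averages over an enormous number of vesicles, and ionomycin connects each to a large external reservoir that replaces ions as they bind.

Could the trapped EGTA swallow the signal? Filling it and the sensor takes roughly 150 to 200 ions per vesicle. With CaCl₂ in ordinary excess, say 0.5 to 1 mM, the supply is ample. The chelator might introduce a lag, which would matter for kinetics but should barely affect an endpoint. Conversely, a few micromolar contaminating calcium against 50 µM EGTA leaves roughly 10 to 20 nM free, low enough for a dim baseline with a suitably chosen affinity.

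I also wonder about pH, because ionomycin exports about two protons per calcium and GCaMP fluorescence is pH sensitive. Even 1 mM calcium entry removes only about 2 mM protons against 30 mM MOPS, giving a rise of roughly 0.1 unit. That is small beside the calcium response, and the electroneutral exchange builds no opposing voltage.

The remaining question is whether the screen rewards the right property. The liposomes should move from nearly calcium-free to saturated, which is exactly the ratio being ranked, at the same salt, pH and temperature. Brightness and affinity are screened too. Free sensor is removed, and any residual external protein or calcium leakage would appear in the vehicle runs. Testing two finalists in liposomes also allows for differences in how they tolerate encapsulation.

I would support the plan as written. I am fairly confident that the risk of choosing a poor endpoint reporter is low, because the selection conditions closely match the intended use.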